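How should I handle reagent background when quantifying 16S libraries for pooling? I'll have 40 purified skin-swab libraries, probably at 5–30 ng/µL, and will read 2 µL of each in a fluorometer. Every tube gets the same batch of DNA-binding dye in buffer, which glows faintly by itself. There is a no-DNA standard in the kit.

You would be letting one blank speak for many tubes. That fails when the background consists of so few molecules that chance decides where they go. In the sequencing itself, for instance, a lone contaminant template can be amplified in a sample while missing the blank altogether.

Your fluorescence background has no such scarcity. It comes from an enormous number of dye molecules, so equal volumes give practically equal signals, and nothing amplifies a stray DNA molecule during the reading.

Ordinary blank correction is therefore right. Calibrate with the kit's zero and DNA standards in the same working solution, read each library, and pool using those concentrations.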